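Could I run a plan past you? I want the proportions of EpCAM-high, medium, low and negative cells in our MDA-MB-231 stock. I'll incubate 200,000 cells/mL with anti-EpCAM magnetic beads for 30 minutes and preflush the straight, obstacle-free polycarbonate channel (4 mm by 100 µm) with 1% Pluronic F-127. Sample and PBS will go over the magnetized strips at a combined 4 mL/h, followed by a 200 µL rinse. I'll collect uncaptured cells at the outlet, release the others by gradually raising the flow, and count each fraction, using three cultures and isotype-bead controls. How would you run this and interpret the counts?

The counts only describe your stock if what comes out represents what went in, so I'd first ask whether many cells could stay in the device. At 4 mL/h, that cross-section gives a mean speed of roughly 3 mm/s and a wall shear stress of roughly 0.2 Pa. Cells should cross in seconds to tens of seconds, the channel is several cell diameters deep with nothing to lodge against, and Pluronic suppresses adhesion to polycarbonate. The channel holds only 4 µL per centimetre, so your rinse should clear it several times over, and the release flows will sweep it harder still. Shifting the proportions much would take a substantial loss concentrated in one class, and I see little to cause that here. Comparing the summed fractions with the input will give you the recovery anyway.

The separation itself balances magnetic force against drag. More EpCAM generally means more beads, so lightly labelled cells let go first and heavily labelled cells last.

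I'd use a well-mixed single-cell suspension, keep the bead-to-cell ratio constant, and pool the rinse with the uncaptured cells. Then raise the flow through three fixed steps, collecting the same volume at each, with the last fast enough to clear the strips. Choose the steps in a pilot by looking at beads per cell in each fraction, and keep them identical for all three cultures and the isotype runs. The isotype beads should leave nearly all cells in the flow-through, and any capture gives you the nonspecific background.

Score the flow-through plus rinse as negative, meaning below the capture threshold, and the successive releases as low, medium and high. Divide each count by the total recovered and report the mean and spread across cultures beside the isotype values. For MDA-MB-231, expect mostly negative and low cells, with few high ones.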